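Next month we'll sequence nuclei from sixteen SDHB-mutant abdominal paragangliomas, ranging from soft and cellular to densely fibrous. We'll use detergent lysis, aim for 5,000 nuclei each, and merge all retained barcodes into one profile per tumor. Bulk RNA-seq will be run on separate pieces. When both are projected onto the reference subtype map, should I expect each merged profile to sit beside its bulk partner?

Your two measurements weight the same ingredients by different rules. Whenever that happens, including every ingredient in both is no guarantee of agreement, and the gap has most room to grow in the most mixed samples.

Bulk extraction weights cells by the RNA they hold, whereas your merge depends on which nuclei come free from a different piece. After platform correction I'd expect most partners to sit together, but a few profiles rich in normal nuclei may stray toward references with similar stroma, probably because of that reweighting. You might mistake those for tumors containing two regional subtypes.

Odd as it sounds, leaving cells out can improve the match to whole tissue. Make each primary profile by summing raw counts from neoplastic nuclei only, recognized by markers and inferred copy-number changes. Fibroblasts, endothelium, leukocytes and diploid sustentacular cells all stay out. Not every lab finds an advantage, so use your bulk partners to check: project both constructions and see which pairs up more reliably. For any tumor whose two nuclear profiles disagree, look at which normal cells were plentiful, and prefer the neoplastic call provided that it survives resampling.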